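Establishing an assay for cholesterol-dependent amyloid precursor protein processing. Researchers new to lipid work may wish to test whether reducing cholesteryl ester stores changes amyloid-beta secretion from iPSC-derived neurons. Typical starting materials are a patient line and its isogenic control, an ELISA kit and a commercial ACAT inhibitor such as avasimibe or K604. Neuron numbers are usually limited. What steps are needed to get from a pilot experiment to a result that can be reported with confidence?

Start by finding a dose that lowers cholesteryl esters without harming the neurons, then test amyloid-beta across independent differentiations and confirm the result genetically. K604 is the better lead compound because it is ACAT1 selective, whereas avasimibe has more off-target activity.

First, check the ELISA using spare conditioned medium. A reasonable starting point is 50,000 neurons per well of a 96-well plate, matured for four to six weeks, with 100 to 150 µL of medium conditioned for 48 to 72 hours. Confirm dilution linearity, spike recovery and room to detect a 50% fall. Collect into low-binding tubes, spin and freeze single-use aliquots at −80°C, because amyloid-beta sticks to plastic. If volume or sensitivity is limiting, a multiplex electrochemiluminescence assay measures Aβ38, Aβ40 and Aβ42 together.

Next, pilot vehicle and 0.1, 1 and 10 µM K604 in triplicate in the patient line for about five days. Keep DMSO at 0.1%, avoid edge wells and use an identical final collection interval. Measure Aβ40 and Aβ42, normalise to cell protein or neuron count, and check LDH release and neurites. Confirm ester depletion by LC-MS in pooled parallel wells, since neuronal stores are often too small for enzymatic kits. Without that, a negative result is uninterpretable.

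For the main experiment, use the lowest dose that clearly depletes esters in both lines, across at least three independent differentiations and preferably five or six. Choose the primary outcome beforehand, blind the samples and include 1 to 10 µM DAPT as a positive control for suppression. Average replicate wells and analyse treatment and genotype with differentiation as a blocking factor, reporting effect sizes and confidence intervals.

Finally, reproduce the effect with SOAT1 knockdown or knockout, using pactimibe as supporting evidence. K604 should have no further effect in a knockout. Avasimibe, and possibly K604, can also suppress glucosylceramide synthase in activated T cells. This is unconfirmed in neurons, so include hexosylceramide and ceramide in your LC-MS runs and, if their ratio falls, test whether the selective synthase inhibitor eliglustat reproduces the amyloid-beta change. Measure full-length APP, its C-terminal fragments and soluble APPβ before claiming altered processing, and add a second isogenic pair before generalising beyond this patient.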